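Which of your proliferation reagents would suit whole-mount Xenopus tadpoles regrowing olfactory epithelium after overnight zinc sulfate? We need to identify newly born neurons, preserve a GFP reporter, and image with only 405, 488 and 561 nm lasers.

The best fit is EdU with a GFP-compatible click kit and a dye excited at 561 nm. I don't sell reagents, but Thermo Fisher's Click-iT Plus EdU imaging kit with Alexa Fluor 555 or 594 is a standard choice. The Plus matters because conventional copper click reactions quench GFP.

EdU only shows that a cell came from a division, so you also need a neuronal marker. If your GFP marks neurons, score double-positive cells and use DAPI at 405 nm. Otherwise, drop DAPI and stain HuC/D or NCAM. Blue signals suffer in whole mounts, so I'd then detect the abundant EdU with a 405-excited picolyl azide and give the antibody the 561 channel.

As a starting point, pilot 100 and 500 µM EdU in the rearing water, using 24 hour windows across the first three days of recovery. Include a group labeled during the zinc, since division may begin before washout, plus uninjured siblings, because this epithelium grows constantly. Chase to about day 7 so labeled cells can become neurons, or day 14 for fuller maturation.

Fix in 4% PFA for two hours at room temperature, trim to the snout, and permeabilize in 0.5% Triton for one to two hours. Click for about an hour, wash well, then apply antibodies for one or two nights at 4°C. Avoid methanol and peroxide bleaching, which damage GFP fluorescence, and use albinos if available. Scan channels sequentially and confirm overlap in single optical sections, with a no-EdU animal to set background.

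If GFP fades, add anti-GFP with a 488 secondary after the click. If only the surface labels, extend permeabilization or cut cryosections, and if labeling is weak everywhere, inject the EdU. BrdU is mainly worthwhile as a second birthdating label, since its acid treatment destroys native GFP fluorescence.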